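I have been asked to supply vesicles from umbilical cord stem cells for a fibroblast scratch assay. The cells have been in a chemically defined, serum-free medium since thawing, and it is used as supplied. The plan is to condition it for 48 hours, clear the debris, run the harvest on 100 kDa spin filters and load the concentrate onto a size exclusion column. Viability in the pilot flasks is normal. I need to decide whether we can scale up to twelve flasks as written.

The 100 kDa filters make me stop and ask which liquid goes through them, and whether any cell has to live on it afterward. That cutoff causes trouble when serum is filtered to remove bovine vesicles and the filtrate is fed to a culture. Most of the protein and much of the growth factor activity stay behind, so stem cells may divide slowly while still scoring as viable. For that job I would clear the serum by polyethylene glycol precipitation.

Our cells, however, get their usual serum-free medium with nothing taken out. The membrane only comes in after the harvest, and I keep the retained fraction, which is where the vesicles are. It cannot deprive the culture of anything, and there is no serum to deplete.

I will scale up as written. I will collect at 48 hours, count the cells, spin out debris, concentrate and run the column. As always, I will carry an equal volume of cell-free medium through the same steps, subtract its particle count to estimate yield, and include it in the scratch assay.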